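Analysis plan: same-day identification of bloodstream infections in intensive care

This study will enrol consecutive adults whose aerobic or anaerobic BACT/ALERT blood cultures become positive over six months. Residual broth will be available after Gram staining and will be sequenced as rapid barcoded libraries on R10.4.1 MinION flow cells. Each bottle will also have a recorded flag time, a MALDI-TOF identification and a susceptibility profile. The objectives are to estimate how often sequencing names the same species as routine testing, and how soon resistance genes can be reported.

**Rationale.** Human DNA will be removed during analysis, with no depletion at the bench. Microbial growth is expected to leave a host fraction, h, of only about 0.3–0.4. The maximum benefit of depletion, 1/(1−h), is thus near 1.6-fold. This does not justify the risk of low-purity extracts, which can inactivate pores and cost an entire batch.

**Extraction.** Staff will sample 1–1.5 mL within about 24 hours of positivity and follow the QIAamp BiOstic Bacteremia instructions, including pelleting, bead beating and inhibitor removal. No differential centrifugation, selective lysis or washing will precede the kit.

**Quality control.** Fluorometric concentration and both absorbance ratios will be recorded, because A260/280 alone does not reveal unusable DNA. An A260/230 under 2.2 or an A260/280 under 1.8 will trigger purification with 1.8× AMPure XP beads and repeat measurement. Extracts that remain below either threshold will be excluded from pooling and reported as technical failures.

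**Sequencing.** Each flow cell will carry approximately 12 barcodes, with 200 ng of input apiece. Adaptive sampling will be disabled because its slight initial benefit is lost within hours.

**Outcomes.** Reads aligning to the human reference will be discarded. Species calls at one hour will be compared with MALDI-TOF. Resistance genes will be reported at 25× coverage, defined as bases assigned to the organism divided by its genome size. Scheduling will allow 7–8 hours for staphylococci and 15–20 hours for Enterobacterales. Phenotypic testing will remain the basis of susceptibility reports.

**Verification.** The purity thresholds are empirical, and experience across sites is limited. Depletion is more clearly unnecessary than harmful, and some approaches, including saponin lysis, may work well. A run-in of several bottles and negative controls will therefore establish local h, pore survival and agreement with culture. An amendment will be considered only if host DNA restricts coverage, and will require split samples on separate flow cells to show that depletion delivers more microbial bases per hour. This plan does not apply to uncultured blood, which still requires depletion.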